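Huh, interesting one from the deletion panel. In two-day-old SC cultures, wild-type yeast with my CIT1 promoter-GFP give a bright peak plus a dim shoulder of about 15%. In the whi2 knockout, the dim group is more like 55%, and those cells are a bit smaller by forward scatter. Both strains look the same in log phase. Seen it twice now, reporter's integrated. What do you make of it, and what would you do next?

My best bet is that the dim cells are dead or dying. Cells lacking Whi2 respond poorly to nutrient depletion, keep dividing when they should arrest, and end up small and stress sensitive. That fits the lower scatter and normal log phase, and two days in unbuffered SC could explain the wild-type shoulder too.

They could also be alive but energy depleted, with an acidic cytosol quenching GFP. Only some cells acidify strongly once glucose runs out, so green can split without any difference in promoter activity. The more interesting possibility is that they never properly induced CIT1 at the diauxic shift, either through altered regulation or because they are petites.

I'd work through it in this order:

1. Stain both two-day cultures with propidium iodide at about 2 µg/mL, including heat-killed, unstained and untagged controls. Gate singlets, keeping the small cells. If the difference disappears among dye-negative cells, it is mainly a survival phenotype.

2. Resuspend an aliquot in pH 7 buffer with 2% glucose and reread after 5 to 10 minutes. Recovery that fast points to pH quenching, since new GFP takes longer to appear.

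3. Sort a few hundred bright and dim cells onto YPD, count colonies, then replica plate to glycerol to identify petites. This also catches cells that exclude dye but cannot regrow. Without a sorter, plate known numbers from each culture. If respiring dim cells regrow and reproduce both peaks, you have a reversible state.

4. Sample at about 12, 24, 48 and 72 hours from matched starting densities, tracking GFP, viability and budding. Cells that never brighten suggest failed induction, while brightening followed by fading suggests deterioration or quenching. Include SC buffered to pH 6 to test whether medium acidity contributes.

5. Before building on it, complement with WHI2 or remake the deletion, since collection strains often carry secondary mutations.

If the dim cells are viable and stay dim after the glucose pulse, compare the same GFP under a constitutive promoter. A single peak there would make a CIT1 or respiratory regulation effect well worth pursuing. If that control splits too, or the pulse restores green, put the more acid-tolerant mScarlet-I behind the CIT1 promoter and divide each cell's red by its forward scatter. Check that the new reporter still induces and that constitutive red, normalized the same way, stays one peak.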